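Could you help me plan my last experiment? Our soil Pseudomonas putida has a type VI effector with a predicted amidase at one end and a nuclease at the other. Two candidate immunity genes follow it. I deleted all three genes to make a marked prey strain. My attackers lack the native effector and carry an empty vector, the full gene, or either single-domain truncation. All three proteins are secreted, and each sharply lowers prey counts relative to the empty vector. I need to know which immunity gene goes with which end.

Drops in prey counts like these arise when a domain is delivered, reaches a vulnerable target, and meets no matching immunity protein. Sometimes the producer's own species withstands a working domain even with its immunity gene deleted. That pair is then invisible in self-competition, and mapping it takes a susceptible second species and an attacker stripped of its other antibacterial effectors. Each of your truncations already kills the deleted kin, however, so you can finish in P. putida.

Make four versions of your prey, carrying an empty vector, the first candidate, the second, or both. Compete each against your four attackers and a secretion-deficient control. Keep the conditions that gave you clear killing. If you need a fresh starting point, use four attackers per prey cell for four hours on agar. Recover the prey on selective plates and compare log-transformed counts across independent replicates.

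Assign a gene to a domain when it protects against that truncation and the other gene does not. As a final check, protection from the full effector should require both genes.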